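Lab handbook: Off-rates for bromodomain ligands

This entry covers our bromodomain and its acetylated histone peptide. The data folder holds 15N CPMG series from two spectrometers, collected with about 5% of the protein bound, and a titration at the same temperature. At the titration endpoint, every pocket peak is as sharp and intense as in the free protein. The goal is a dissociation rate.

1. Use the ordinary two-state fit with equal R2 values. It inflates Kd when exchange within the complex raises the bound R2, leaving peaks weak near saturation. Our endpoint peaks are sharp, so that concern does not apply.

2. Float the bound fraction pB and kex globally, with one |Δω| per residue, because all residues report the same binding event.

3. Report koff = (1 − pB)kex, since kex also includes association.

4. Compare Kd = (1 − pB)(L/pB − P) with the titration value, using total peptide L and total sites P. This routinely checks the population against independent data.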